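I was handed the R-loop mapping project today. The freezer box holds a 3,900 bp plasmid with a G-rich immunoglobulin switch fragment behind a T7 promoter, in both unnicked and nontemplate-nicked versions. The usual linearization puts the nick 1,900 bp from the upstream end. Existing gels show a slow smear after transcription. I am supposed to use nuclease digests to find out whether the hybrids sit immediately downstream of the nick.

My first instinct is to pretreat with RNase H, add S1 and call whatever cutting disappears an R-loop. But this displaced strand has a free end. If it pairs with itself, removing the RNA will expose the template, and cutting will go up. Pretreatment might also give gaps time to close, so I need both enzymes present at once.

A gap of 100–200 nucleotides would give a 1,900 bp band and a smear at 1,800–1,900 bp. Those overlap. I will linearize elsewhere in the backbone, putting the nick near 1,100 bp and the smear near 2,600–2,700 bp. Shortening of only the downstream arm would then locate the hybrids.

Beforehand I will check flap folding and nicking efficiency, and lower S1 until untranscribed, nicked DNA barely breaks. Both plasmids, with and without transcription, get no enzyme, each singly, and the pair. Loss of the S9.6 supershift will tell me whether RNase H worked.

This effect is known from just one region, so I cannot take missing fragments to mean missing hybrids.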